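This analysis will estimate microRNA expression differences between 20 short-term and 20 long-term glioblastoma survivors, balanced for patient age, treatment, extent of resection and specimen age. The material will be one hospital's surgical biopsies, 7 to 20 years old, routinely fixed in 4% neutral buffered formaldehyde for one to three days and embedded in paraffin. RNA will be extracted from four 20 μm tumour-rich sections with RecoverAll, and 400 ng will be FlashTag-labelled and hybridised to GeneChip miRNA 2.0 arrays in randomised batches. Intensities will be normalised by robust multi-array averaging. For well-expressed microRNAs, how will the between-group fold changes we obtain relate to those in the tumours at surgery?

For well-expressed microRNAs, our fold changes should closely follow those present at surgery in direction and approximate ranking, with some compression of their size, as is usual for arrays normalised by robust multi-array averaging.

Mature microRNAs are only about 22 nucleotides long, so they largely escape the fragmentation that damages messenger RNA in paraffin blocks. The spread in fixation time could in principle matter, since formaldehyde crosslinks and modifies RNA. To distort the comparison, though, it would need to alter particular microRNAs substantially and differ systematically between the survival groups. One to three days in buffered fixative is a routine range, protease digestion and heating during extraction release much of the crosslinked RNA, and equal input and normalisation absorb most differences in overall yield. There is also no reason for fixation time at one hospital to track later survival. It should add only a little scatter, averaged over 20 patients per group.

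With specimen age balanced and batches randomised, we will read the fold changes as sound, somewhat conservative estimates of the original differences.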